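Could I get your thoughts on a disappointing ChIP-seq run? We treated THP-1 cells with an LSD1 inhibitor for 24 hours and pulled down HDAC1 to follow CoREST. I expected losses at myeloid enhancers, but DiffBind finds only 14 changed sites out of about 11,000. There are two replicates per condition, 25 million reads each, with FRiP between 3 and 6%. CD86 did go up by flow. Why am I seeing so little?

Most likely HDAC1 is too broad a reporter for CoREST. It also sits in NuRD, SIN3 and other complexes, so CoREST could leave an enhancer while much of the HDAC1 signal stays. The CD86 rise suggests the drug worked.

Limited power probably compounds this. Two replicates at 3 to 6% FRiP will miss modest losses, and HDAC1 crosslinks poorly with formaldehyde alone. It is also possible that your compound inhibits LSD1 without displacing much complex, although many inhibitors do release it from GFI1 in THP-1 cells.

First, check that your 11,000 peaks include the enhancers, since weak HDAC1 datasets tend to favor promoters. Then plot aggregate signal at published THP-1 LSD1/GFI1 sites against other peaks, normalizing to background bins. A shared downward shift would suggest real losses that miss significance individually.

Next time I'd pull down RCOR1 and LSD1, with three or four replicates. Fix with 2 mM DSG for 30 to 45 minutes, then 1% formaldehyde for 10 minutes. Test a few GFI1-bound enhancers by qPCR before sequencing, and include H3K27ac, which should rise at responsive sites. If acetylation rises but RCOR1 stays, a GFI1 co-IP with LSD1 will show whether your drug breaks that interaction. If enrichment remains poor, try CUT&RUN. I wouldn't sequence the current libraries deeper.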